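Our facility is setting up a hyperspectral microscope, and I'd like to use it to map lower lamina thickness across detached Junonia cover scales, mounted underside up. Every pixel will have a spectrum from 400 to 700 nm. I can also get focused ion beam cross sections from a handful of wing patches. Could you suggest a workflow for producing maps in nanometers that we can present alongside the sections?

Spend your section time on a cross-check before fitting every pixel. Junonia undersides can show features around 60 nm redder than an ideal film of the sectioned thickness would, so your maps could read about 20 nm above your cuts. Findings vary from lab to lab.

Start by imaging a film of known thickness on both systems, correcting any fault. Choose uniform patches of several hues, record their spectra, and take twelve or more section measurements from at least three scales each. Calculate reflectance for a film in air at index 1.56, averaged over those measurements and your objective's cone. Compare mean peak and trough wavelengths.

If the gaps are small and centered on zero, map without adjustment. If they lean one way throughout, try fitting a thickness offset from your own patches, withholding a few. Its accuracy isn't established, and agreement won't show whether the sections, index or film assumption was wrong. Apply it only if the withheld patches agree better, and present both spectral and sectioned thickness wherever they disagree.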